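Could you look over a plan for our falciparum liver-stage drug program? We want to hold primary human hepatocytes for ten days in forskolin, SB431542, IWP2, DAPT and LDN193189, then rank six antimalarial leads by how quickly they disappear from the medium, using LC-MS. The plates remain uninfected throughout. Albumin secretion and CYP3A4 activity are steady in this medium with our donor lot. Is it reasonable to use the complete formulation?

Yes, use the complete formulation. It becomes a poor choice when hepatocytes must support P. falciparum schizonts, because well-preserved differentiation does not guarantee good parasite numbers or growth. In that setting, additives have to be chosen individually against parasite readouts. Your plates contain no parasites. You are measuring hepatocyte function, which is exactly what this medium is meant to preserve.

Run an ordinary substrate depletion assay. Confirm viability and enzyme activity on day ten, rinse the cells, and add each lead in your usual incubation medium at the same low, nontoxic concentration. Keep the solvent matched. Sample replicate wells at time zero and at several later times. Include cell-free wells to reveal chemical breakdown or binding to plastic, along with reference drugs that are cleared quickly and slowly.

Plot the natural logarithm of the fraction remaining against time. The negative of the slope is the depletion constant k, and the half-life is 0.693/k. With equal cell numbers and volumes, you can rank the leads directly by k.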